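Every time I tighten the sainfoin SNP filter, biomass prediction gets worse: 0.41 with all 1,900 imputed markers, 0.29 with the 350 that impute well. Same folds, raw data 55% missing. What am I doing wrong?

Probably nothing, apart from filtering on how well markers impute. That measures recovery of individual calls and can be a poor guide to prediction, so choose filters and imputers by cross-validated biomass accuracy. Dropping from 1,900 markers to 350 removes a lot of genome coverage in an outcrossing tetraploid like sainfoin. A marker that imputes poorly still carries information in its observed calls, and GBLUP pools across markers, so even weakly imputed values may add up to something useful. The ones that impute well also tend to be correlated with each other, so your 350 may be largely redundant.

The other possibility worth checking is that some of the 0.41 comes from missingness itself. If read depth or plate tracks family or origin, poorly imputed markers can predict biomass for reasons that won't carry over to new material.

The quickest test is to run about 20 random sets of 350 markers through the same folds. If they score near 0.29, marker number explains the loss. If they score clearly higher, your filter is also picking a less informative set, which is especially likely if it uses percent concordance, since that favors nearly monomorphic markers. Then predict biomass from just the missing/present pattern. If that works well, check its relationship with plate, depth and population, and repeat the comparison holding out whole plates or families. Keep the large set if its advantage survives, and otherwise remove the plate-associated markers and account for batch.

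For the next run, I'd drop the imputation accuracy filter, keep a minor allele frequency cutoff of about 0.02 to 0.05, and remove loci with extreme depth and samples that nearly failed. Compare missingness limits of 50%, 70% and 80% over 10 to 20 repeats of fivefold validation, with simple mean imputation as a baseline. Include random forest imputation, which can beat means with this much missing even when its median R² is near zero, though the gain in sainfoin is uncertain. Don't chase differences of 0.01 or 0.02.

If you have allele read counts, try expected tetraploid dosages from polyRAD or updog, since hard calls at low depth are unreliable. Should none of that help, carry on with all 1,900, provided the batch check is clean, and put the next money into more reads per plant.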